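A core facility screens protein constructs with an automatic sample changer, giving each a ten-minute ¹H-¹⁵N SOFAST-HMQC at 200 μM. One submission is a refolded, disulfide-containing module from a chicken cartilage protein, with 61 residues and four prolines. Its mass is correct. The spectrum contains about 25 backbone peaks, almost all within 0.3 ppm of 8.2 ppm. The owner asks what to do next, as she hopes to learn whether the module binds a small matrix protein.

Question 1. Most people would start by refolding the module again. Why is that premature?

Answer. The expected count is residues minus prolines minus one, or 56, so over half the peaks are unaccounted for. Overlap could contribute, but the module may also be folded and aggregated. In an HMQC, just as in an HSQC, slow tumbling wipes out signals from the rigid core. Floppy segments and any unfolded minority then dominate. A correct mass does not exclude noncovalent clumping.

Question 2. Which experiment separates the possibilities, and how is it read?

Answer. Take the sample down to about 20 μM and record it again, then add CHAPS in increments to about 10 mM, keeping pH and temperature steady. Try both measures together before giving up. A tenfold dilution needs a hundred times the scans for equal signal-to-noise at unchanged linewidth, so run overnight and look near the noise floor.

Count outlying and total peaks at every increment, and use the gentlest condition that gets near 56. Many new outlying peaks mean the batch is probably folded, although its disulfide pairing remains unproven. Intense leftovers in the center may signal lingering aggregates. The recipe is only lightly tested, so check particle size by gel filtration too. If almost all 56 peaks are sharp and still bunched, investigate scrambled disulfides, absent cofactors and the construct's ends.

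Question 3. Suppose the module looks folded in CHAPS but shows no binding there. What follows?

Answer. The question stays open, since detergent might obstruct the interaction. Label the matrix protein with ¹⁵N, omit CHAPS and add slightly more than one equivalent of unlabeled module. Look for weakening as well as movement, because a protein bound to an aggregate can become invisible. Run a nonbinding module alongside. To guard against mere stickiness, also compare affinities of longer constructs containing and lacking the module.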